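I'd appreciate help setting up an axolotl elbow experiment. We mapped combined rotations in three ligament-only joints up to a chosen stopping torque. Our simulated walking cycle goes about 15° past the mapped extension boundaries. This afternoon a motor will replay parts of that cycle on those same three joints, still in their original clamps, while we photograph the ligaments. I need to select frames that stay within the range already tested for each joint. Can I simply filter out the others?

Yes, filter them against each joint's own map. Cadaver boundaries become misleading when they are used to declare what a living animal cannot do, because another individual, moving freely, may go beyond them. You are moving the same preparations in the same clamps and asking where they have already been tested. Your maps answer that directly.

Express the simulated poses in each rig's coordinates. Keep frames inside the well-sampled region for that elbow, considering all three rotations together. Use separate selections for the three joints, since pooling could send a stiff elbow to a pose reached only by a looser one.

Group the retained frames into continuous segments, and make sure the motor's paths between segments also remain inside the map. Keep the tissue moist, run the first pass slowly, and leave your existing torque cutoff active. Stop if anything slips, loosens or tears.

You need neither wider limits nor recordings from live axolotls for this selection. State which portions of the cycle were photographed and that the others lay outside that preparation's tested range.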